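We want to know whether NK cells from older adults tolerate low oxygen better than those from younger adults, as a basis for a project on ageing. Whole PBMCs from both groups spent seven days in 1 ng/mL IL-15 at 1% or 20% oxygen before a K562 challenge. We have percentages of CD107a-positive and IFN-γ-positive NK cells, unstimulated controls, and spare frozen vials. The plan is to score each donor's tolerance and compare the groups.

Start with what the score contains. Let H and N be the stimulated minus unstimulated percentages at 1% and 20% oxygen, so that R = H/N.

Each culture mixes generations. If f(k) is the fraction of NK cells that have divided k times, and p(k) is their net response, then N = Σ f(k)p(k). Hypoxic cells barely divide, so H stays near its undivided value. Normoxic cells divide, and their IFN-γ response falls as k rises. N therefore shrinks, lifting R above 1 by day 7 without any hypoxic recovery. Whichever age group proliferates more could look more tolerant.

To limit this, thaw the spare vials, label them with a division dye, and score on day 3, when both markers should show suppression. Challenge for five hours at the assigned oxygen and report H, N and R. Pilot both days, since the timing rests on limited evidence. On day 7, compare matching generations, where a shrinking gap implicates proliferation.

CD107a also equalizes by then, although division explains this less well. Killing stays impaired, so any claim of preserved cytotoxicity requires measuring target death.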